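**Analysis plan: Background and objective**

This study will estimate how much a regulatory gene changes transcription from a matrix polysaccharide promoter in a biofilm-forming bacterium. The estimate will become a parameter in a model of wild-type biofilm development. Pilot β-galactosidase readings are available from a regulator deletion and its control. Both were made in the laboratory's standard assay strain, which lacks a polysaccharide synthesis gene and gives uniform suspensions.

**Primary comparison.** We will estimate the parameter from newly built wild-type and regulator-mutant strains with complete matrix genes and the same single-copy reporter. The pilot will not supply it. A synthesis deletion common to both strains can interact with the regulator mutation, enough to turn almost no effect into an apparent twofold one, and further replicates would not reveal this.

**Design.** Every run will include the intact pair and the synthesis-deficient pair. Medium, temperature and aeration will match those of the biofilm being modelled. Independent cultures will be the unit of replication. Any further convenience deletion will be evaluated separately.

**Measurement.** Biofilm and liquid will be pooled and thoroughly dispersed, and OD600 will be read from the assayed suspension. Persistent clumping will trigger a total protein cross-check, since underestimating biomass raises apparent activity. We will compute Miller units as 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

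**Main estimate.** Within the intact pair, we will subtract mean wild-type log activity from mean mutant log activity and back-transform the difference and its 95% confidence interval. We will also give the absolute difference in Miller units. If the ratio is near one, the model will include no substantial transcriptional effect, and we will examine other matrix outputs.

**Secondary analysis.** A two-way ANOVA on log activity will include regulator genotype, matrix background and their interaction. The back-transformed interaction is the deficient pair's ratio divided by the intact pair's ratio. We will set an acceptable margin around one before collecting data. If the whole confidence interval falls within it, the standard strain will be approved for this promoter and condition. Otherwise, we will verify strains and normalisation and rely on the intact estimate.

**Limits.** The concern rests on a single regulator and promoter in one species, with no established mechanism. We therefore assume neither the presence nor the direction of an interaction.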